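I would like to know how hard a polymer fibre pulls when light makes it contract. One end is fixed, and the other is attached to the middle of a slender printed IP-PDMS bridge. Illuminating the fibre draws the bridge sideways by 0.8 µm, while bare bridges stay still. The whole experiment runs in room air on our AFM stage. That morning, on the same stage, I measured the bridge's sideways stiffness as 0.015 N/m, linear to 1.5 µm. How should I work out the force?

A hasty correction borrowed from cell culture work would make your force about six times too small. That correction exists because thin IP-PDMS bridges can lose most of their stiffness on immersion, so a value obtained dry exaggerates forces exerted under liquid. Your bridge was in air for both the calibration and the pull, and the measured stiffness applies directly.

First express it in convenient units, as 15 nN/µm. Then take the midpoint displacement between the dark and illuminated images and use Hooke's law: 15 nN/µm × 0.8 µm = 12 nN. You are comfortably inside the range you found to be linear. If the fibre was already taut in the dark, describe this as the increase in its tension.

Cycle the light several times to estimate repeatability, and combine the displacement uncertainty with that of the AFM measurement. Your motionless bare bridges already argue against the light moving the sensor itself. You can report a light-induced pull of about 12 nN in air.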